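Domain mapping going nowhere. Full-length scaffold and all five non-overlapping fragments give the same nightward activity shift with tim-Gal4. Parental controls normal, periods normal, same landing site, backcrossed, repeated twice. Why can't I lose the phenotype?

My bet is that the phenotype comes from making an extra protein in tim cells, whichever protein it is. Five non-overlapping fragments are very unlikely to do the same thing, so I'd pause the mapping and consider these, in order.

1. Expression itself may be shifting activity. With tim-Gal4, even β-galactosidase or luciferase can change the day/night split while period stays normal. Neither parent makes a Gal4-driven protein, so parental controls, backcrossing and repeats can't exclude this. A shared tag could also contribute. tim-Gal4 is strong and also drives in glia and photoreceptors, so weaker or narrower expression, such as Clk856-Gal4, may help, but needs the same controls.

2. Mini-white dosage may be shifting activity. If both transgenes carry it in a white mutant background, your experimental flies have two copies and each heterozygous control has one. White affects eye pigment, light sensitivity and amine levels, so it can change day/night activity without altering period, and backcrossing won't remove it. Compare eye colors today. The fix is to match marker dose or put every genotype in a w+ background.

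3. The landing site may be contributing, for example through Gal4 activating a neighboring gene. Your UAS parent wouldn't reveal that. Move the full-length construct to another site.

To separate these in one run, cross tim-Gal4 to the full-length line, an empty UAS vector and two unrelated proteins, such as lacZ and luciferase, one with your tag, all at the same site. Include the outcrossed driver and each UAS line, and repeat the full-length cross and its controls with a wild-type X. Using w+ mothers gives you red-eyed sons in one generation. Aim for 32 males per genotype and five days of LD, scoring day and night counts separately and comparing (day − night)/(day + night) per fly.

If both unrelated proteins reproduce the shift and the empty vector doesn't, blame expression load. If only the tagged one does, change the tag. If the shift disappears in w+, white is the likely cause. If the empty vector reproduces it, retest that in w+ and suspect the site if it persists.

Should the matched controls all be clean, sequence the inserts from your actual stocks to exclude a mix-up. Resume mapping only if full-length differs from both unrelated proteins and its parents. Otherwise you have no evidence of a specific effect to map, so test the scaffold by knockdown or a null.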